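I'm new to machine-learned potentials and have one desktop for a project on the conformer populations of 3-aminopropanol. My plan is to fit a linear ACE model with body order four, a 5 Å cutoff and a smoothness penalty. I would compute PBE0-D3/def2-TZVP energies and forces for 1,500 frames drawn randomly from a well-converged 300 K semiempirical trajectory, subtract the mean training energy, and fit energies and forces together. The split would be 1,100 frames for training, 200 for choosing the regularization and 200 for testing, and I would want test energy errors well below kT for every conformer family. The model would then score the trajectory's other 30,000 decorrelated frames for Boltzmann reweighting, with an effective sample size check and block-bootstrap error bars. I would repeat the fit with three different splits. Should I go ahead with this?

Your molecule has only 14 atoms, which puts this comfortably within reach of a desktop. Each DFT calculation involves about 200 basis functions and should take minutes, so the whole set needs days. The 1,100 training frames supply roughly 47,000 energy and force values, enough for a regularized linear model with a few thousand coefficients, and that fit needs only a few gigabytes of memory.

The 5 Å cutoff misses some end-to-end pairs in extended conformers, but the internal hydrogen bond, with oxygen and nitrogen about 3 Å apart, lies well inside it. Central atoms also see nearly the whole molecule. What remains is probably small beside kT, about 0.6 kcal/mol, and your errors by family would reveal it. The usual danger of a potential wandering into unfamiliar geometries hardly applies, because you only score frames from the distribution you trained on. Since those frames are decorrelated, a random split is also fair.

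The least certain part is the overlap between the semiempirical and DFT ensembles. Small disagreements accumulate over 36 internal coordinates. If the energy differences are roughly Gaussian, a spread of one kT leaves about 11,000 effective frames, two kT leaves about 500, and three leaves only a handful. I cannot tell where your method will fall, but your effective sample size check addresses exactly this. Rare families will be less well characterized, since one holding 2% of the frames gets only about four test points per split, though the repeated splits help and such a family matters little unless reweighting greatly promotes it.

Yes, go ahead as written. If the errors meet your target, the effective sample size stays in the hundreds or above, and the three fits agree, you can report the results with their bootstrap intervals as classical 300 K populations at the PBE0-D3 level.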